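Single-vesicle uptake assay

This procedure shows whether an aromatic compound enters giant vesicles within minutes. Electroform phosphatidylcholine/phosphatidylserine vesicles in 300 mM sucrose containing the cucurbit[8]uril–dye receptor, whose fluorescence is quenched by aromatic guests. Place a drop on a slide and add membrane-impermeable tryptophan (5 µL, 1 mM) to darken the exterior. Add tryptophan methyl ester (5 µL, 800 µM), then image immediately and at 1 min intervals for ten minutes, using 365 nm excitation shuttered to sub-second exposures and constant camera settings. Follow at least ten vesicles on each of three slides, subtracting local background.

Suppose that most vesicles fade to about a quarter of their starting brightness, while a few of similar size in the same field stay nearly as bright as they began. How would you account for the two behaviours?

Fading could reflect either guest entry or photobleaching. Eleven sub-second exposures total less than about ten seconds of ultraviolet light, and bleaching would have to destroy three quarters of the dye in that time. More tellingly, similar vesicles in the same field receive the same dose and stay bright. Bleaching can therefore account for little of the loss.

A shortage of quencher is also unlikely. A vesicle of radius 10 µm holds about 4 pL, or roughly 2 fmol of receptor if loaded at 0.5 mM, against 4 nmol of added ester. Neighbouring vesicles share that reservoir, and diffusion evens out concentrations over 100 µm in tens of seconds.

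The difference must then lie mainly in the vesicles. The equilibration time is roughly the radius divided by three times the permeability, lengthened by binding inside. An illustrative permeability of 10⁻⁵ to 10⁻⁶ cm/s gives half a minute to several minutes. Similar sizes exclude a surface-to-volume explanation, but bilayers in series add resistance. If one bilayer gives a time constant of five minutes, ten would give roughly fifty, allowing less than a fifth of the full quench during observation. Electroformation commonly produces a minority of such multilayered vesicles.

The fading majority are most likely unilamellar vesicles that admit tryptophan methyl ester within minutes, quenching their receptor. The persistent few are most likely multilamellar or nested vesicles that admit it much more slowly. A membrane stain should show brighter rims or internal membranes in those few.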